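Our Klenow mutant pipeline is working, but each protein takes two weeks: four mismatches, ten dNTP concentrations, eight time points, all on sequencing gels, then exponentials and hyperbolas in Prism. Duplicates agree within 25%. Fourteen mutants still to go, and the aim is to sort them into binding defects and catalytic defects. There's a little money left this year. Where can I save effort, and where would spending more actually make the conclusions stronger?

Save effort by screening all fourteen and reserving full curves for the informative mutants. Spend on independent protein preparations, a faster readout and a few direct binding measurements. Agreement within 25% is already enough to resolve the changes of threefold or more that deserve interpretation.

I would make these changes, in order:

1. Test a reduced design on your existing data. Refit with six concentrations and five time points, and adopt it if the classifications hold. That cuts 320 lanes per protein to 120.

2. Screen with the correct nucleotide and your most informative mismatch, at roughly 0.2, 1 and 5 times the wild-type midpoint (K½). A defect that shrinks at high dNTP suggests a raised K½, while an equal slowdown throughout suggests a lower kpol. Use this to centre each six-point curve, and keep the other mismatches for mutants with altered discrimination.

3. Fit globally in Prism by substituting the hyperbola into the exponential and sharing kpol and K½ across time courses. This makes better use of sparse data.

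4. Work in batches of three or four mutants with a multichannel pipette, including wild type each time. Staggered loading fits more samples on each gel.

The first purchase I would make is fluorescent primers and capillary electrophoresis at a core facility, validated against one gel dataset. Next, make second preparations of the mutants your argument depends on, with active-site titrations and thermal melts to expose poorly folded protein. For every mutant, check that doubling the enzyme leaves the single-turnover rate unchanged, because weak DNA binding can masquerade as slow catalysis.

Then measure binding for wild type and two or three apparent binding mutants. K½ may well equal Kd for Klenow, but even with slow chemistry a clean hyperbola can hide another nucleotide-dependent step. Titrate dNTP using a dideoxy-terminated primer and a reporter such as 2-aminopurine, starting with the correct nucleotide because mismatches may give no signal. If Kd and K½ disagree, leave the classification open, since the missing hydroxyl could also be responsible.

If you have only measured mismatches so far, put quench-flow access ahead of all that spending. Correct incorporation is usually too fast to sample by hand, but it saturates more readily and gives the clearest classification.

Finally, allow for mixed and unresolved categories. A curve that never saturates gives only kpol/K½, however often you repeat it. A raised K½ alone does not establish weak binding, and a low kpol can reflect impaired fingers closing as well as chemistry, so define both classes in kinetic terms.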